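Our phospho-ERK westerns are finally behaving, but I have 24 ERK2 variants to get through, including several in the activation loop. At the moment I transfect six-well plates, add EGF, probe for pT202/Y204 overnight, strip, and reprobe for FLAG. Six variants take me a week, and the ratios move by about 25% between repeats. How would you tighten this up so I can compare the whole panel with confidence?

I'd drop the stripping, probably your biggest avoidable source of scatter, and read rabbit phospho-ERK and mouse FLAG together with 800 and 680 nm secondaries. Run a lysate dilution series first to find the linear range. Without a fluorescence imager, use duplicate gels.

Move to 24-well plates and process the whole panel together, with wild type on every plate, plus empty vector and a nonphosphorylatable TEY-to-AEF control. Keep expression modest so MEK isn't limiting. Starve for four hours or overnight, add 20 to 50 ng/mL EGF for exactly five minutes, staggering additions, and lyse directly in sample buffer. Unstimulated and stimulated samples fit on three 26-well gels. Put a pooled reference lysate on each, normalize phospho/FLAG to it, and do three or four independent transfections with shuffled positions.

The activation loop variants need a second readout, because substitutions near T185/Y187 (human ERK2 numbering) can weaken antibody binding and mimic lost phosphorylation. Check those on Phos-tag gels probed for FLAG, and use a kinase assay if you want to claim altered activity.

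Before scaling up, confirm that FLAG-ERK2 separates from endogenous ERK, since a small tag can put it on top of ERK1. If they overlap, immunoprecipitate with FLAG first or use a larger tag.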